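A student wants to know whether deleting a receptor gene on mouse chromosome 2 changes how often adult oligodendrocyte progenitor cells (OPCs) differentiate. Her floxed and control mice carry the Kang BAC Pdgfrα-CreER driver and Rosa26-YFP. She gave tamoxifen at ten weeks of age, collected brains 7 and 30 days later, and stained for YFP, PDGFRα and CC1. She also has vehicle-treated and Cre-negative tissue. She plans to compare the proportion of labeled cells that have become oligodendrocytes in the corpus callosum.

**1. The usual approach is to trace with the most efficient driver available. What is its flaw?**

It assumes that a driver stays specific with any reporter, whereas specificity belongs to the pair. Combined with Tau-mGFP, the Kang driver can spread GFP so widely through the CNS that individual OPCs and new oligodendrocytes cannot be identified, even after a single tamoxifen dose. The evidence is limited and the cause is unknown. Someone who needs Tau-mGFP should pilot it with the less efficient Rivers Pdgfrα-CreERT2 line, trace with that cross, and confirm the phenotype using the Kang driver with EdU and no Tau-mGFP.

**2. Does this student need a different driver?**

She does not. Her reporter is Rosa26-YFP, with which the Kang driver is specific and labels about 90% of OPCs. Her gene is also unlinked to Rosa26, which lies on chromosome 6, so breeding gives her no reason to change reporters. A weaker driver would cost months and could dilute the phenotype by leaving about half of the OPCs undeleted.

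**3. How should she complete the analysis?**

She should proceed as planned. First, she examines the Cre-negative and vehicle-treated sections for background staining and recombination without tamoxifen. Second, she checks that a similar fraction of PDGFRα-positive cells expresses YFP in both genotypes at day 7, so that the starting populations are comparable. Third, she verifies loss of the receptor independently, because reporter recombination does not prove deletion at another locus.

She then scores matched callosal fields blind to genotype, counting YFP-positive, PDGFRα-positive cells as OPCs and YFP-positive, CC1-positive cells as new oligodendrocytes. For each animal, the differentiated fraction is the number of YFP-positive, CC1-positive cells divided by all YFP-positive cells. Finally, she compares that fraction between genotypes at each time point, treating each mouse as one replicate.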